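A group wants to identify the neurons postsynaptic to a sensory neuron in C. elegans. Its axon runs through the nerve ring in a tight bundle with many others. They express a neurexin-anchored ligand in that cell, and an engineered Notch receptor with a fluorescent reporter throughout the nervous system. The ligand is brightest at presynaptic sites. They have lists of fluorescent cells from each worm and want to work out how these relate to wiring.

The tight bundle matters, because this axon touches neurons with which it makes no synapse. The receptor responds to ligand on any touching membrane. As a rough model, a cell lights up when

(synaptic ligand density × synaptic contact area) + (nonsynaptic ligand density × nonsynaptic contact area)

passes a threshold. Enrichment shows only that the first density exceeds the second. For a non-partner the first term is zero, but a long contact could carry the second past threshold. This probably explains why neurexin fusions in flies label projection neurons of the wrong glomeruli despite good active-zone staining.

Staining does not reveal the threshold, so measure the outcome in non-partners directly. From electron microscopy wiring maps, select receptor-expressing neighbors that receive no donor synapses. Count their labeling with each ligand, and reject ligands exceeding driverless background. Confirm that known partners light up, and repeat after any dose change.

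Try synaptobrevin and syndecan anchors first, since they are selective in fly glomeruli. Outcomes are mixed across labs, so both need this test in worms.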